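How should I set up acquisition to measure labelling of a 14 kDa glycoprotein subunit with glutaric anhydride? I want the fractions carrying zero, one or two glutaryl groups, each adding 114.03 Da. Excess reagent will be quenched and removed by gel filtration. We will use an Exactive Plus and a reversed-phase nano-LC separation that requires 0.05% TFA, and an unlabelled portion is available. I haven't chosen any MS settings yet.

Best answer: Most people would worry about labelling continuing in the autosampler, but quenching and gel filtration rule that out.

The harder matter is that you are counting covalent additions in the presence of something that can attach noncovalently. A mass doesn't reveal how its parts are held together, so loose partners must be knocked off first. It is tempting to assume that any activation stage will do this at a high enough setting, but stages differ in how much energy they actually impart.

Bound TFA adds 113.993 Da, which you won't resolve from a glutaryl group on a protein this size. Each survivor will count as a label, and you will overestimate the reaction's yield.

Enable All Ion Fragmentation at 10 eV, its lowest energy. On this instrument it reduces TFA adducts to about 3%, whereas in-source CID can leave them at about 30% even at its 100 V limit. The nitrogen-filled cell probably transfers energy more efficiently. Halving the TFA or blending it with difluoroacetic acid won't get rid of them. Complete replacement, with the cell on, nearly does, but your separation excludes that.

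Those figures come from just one protein, so run your unlabelled portion in triplicate with the cell on and off. The +114 peak should shrink sharply without extra sialic acid loss. Treat what remains as background, and measure the labelled samples at the same 10 eV.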